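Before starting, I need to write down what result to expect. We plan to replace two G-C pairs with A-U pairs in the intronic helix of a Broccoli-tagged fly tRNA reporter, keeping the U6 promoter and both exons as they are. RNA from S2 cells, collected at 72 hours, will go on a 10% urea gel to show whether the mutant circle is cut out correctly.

Loss of transcription would be most people's first fear, but the promoter and exons are untouched.

The weaker point is that a band's position will stand in for a count of nucleotides. That works only if the molecules being compared unfold alike, and a strand with no free ends may stay partly folded even in denaturant.

Here the four replaced bases travel with the circle, so they could change its shape at constant length. If I predict that correct cutting means identical migration, I commit myself to calling any lag mis-splicing. Yet the endonuclease is thought to measure mainly from the tRNA body, which we aren't changing.

I therefore expect unchanged junctions, possibly less circle, and no guarantee that the bands will line up. A few substitutions can slow these circles run after run without altering the junction, and even wild type can give two bands with one junction sequence. Folding or base modification is the likeliest explanation, but the evidence is too thin to predict whether mine will shift, or how far. To judge cutting, I will do RT-PCR with outward-facing primers, sequence both junctions, and align each to its precursor. Any lag goes into my notes as unexplained until those reads arrive.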